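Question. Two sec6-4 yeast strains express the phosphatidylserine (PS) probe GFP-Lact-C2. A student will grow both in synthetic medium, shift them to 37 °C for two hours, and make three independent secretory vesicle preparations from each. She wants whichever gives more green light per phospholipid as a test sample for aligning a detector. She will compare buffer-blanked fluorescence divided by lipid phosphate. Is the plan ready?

Model answer. The plan compares totals that may have several origins, and a buffer blank removes only the buffer's share. Such totals mislead when they are interpreted as the amount of a single component, which then inherits everyone else's contribution.

Lact-C2 vesicles from synthetic medium can indeed keep perhaps two-thirds of their fluorescence without PS. Anyone estimating exposed PS would have to subtract the signal of PS-free vesicles or risk understating a loss.

This student, however, is choosing by brightness itself. Green light reaches her detector whether or not PS is responsible, so the background is a legitimate part of what she wants. The plan is ready. She should read all six preparations at the same settings, normalise as proposed, and take the brighter strain.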